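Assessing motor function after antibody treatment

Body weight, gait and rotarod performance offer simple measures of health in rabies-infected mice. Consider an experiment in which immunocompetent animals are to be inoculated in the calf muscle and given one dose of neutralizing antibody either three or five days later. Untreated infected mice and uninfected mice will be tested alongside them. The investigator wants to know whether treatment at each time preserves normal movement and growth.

The answer depends above all on how long scoring continues. In some lyssavirus infections, mice given a single dose can appear healthy while controls sicken, although virus is still replicating where it was inoculated. A surge in the brain can follow two to three weeks after dosing. With at least one strain of rabies virus, a few deaths come as late as five to ten weeks after infection. Normal scores at the time the controls die therefore show only that disease has not yet appeared.

Continue weighing and motor testing until about day 100, with daily welfare checks. Lasting protection also occurs, and published outcomes disagree, so establish the pattern for each dosing day by comparing survival at the last control death with survival at the end.

Euthanize animals that deteriorate late and quantify viral RNA in their brains. Healthy survivors can carry small amounts, so attribute the decline to delayed rabies when the load resembles that of sick untreated mice.

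In this experiment, credit a dosing time with preserving function only if survival, weight and movement hold through day 100.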